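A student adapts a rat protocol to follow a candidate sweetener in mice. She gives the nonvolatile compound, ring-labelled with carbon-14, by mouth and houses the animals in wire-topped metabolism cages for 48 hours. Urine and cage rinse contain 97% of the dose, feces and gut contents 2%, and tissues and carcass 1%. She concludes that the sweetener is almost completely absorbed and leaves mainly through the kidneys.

**1. When would these samples understate absorption?**

They fall short when absorbed label is exhaled as CO₂. Mice may do this even if rats do not, so a new species or route normally warrants trapping expired air.

**2. Is that happening to any important extent here?**

No. Her samples add up to 100% of the dose, leaving no appreciable amount to have escaped in breath.

**3. What should she report?**

Her conclusion stands. Urine, rinse and body show about 98% absorbed, with the other 2% either unabsorbed or excreted into the gut.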